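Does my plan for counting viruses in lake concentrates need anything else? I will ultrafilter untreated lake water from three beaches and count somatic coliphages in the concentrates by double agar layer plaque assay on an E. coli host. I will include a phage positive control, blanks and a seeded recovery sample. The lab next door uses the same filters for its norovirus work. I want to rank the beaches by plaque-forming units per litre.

Borrowing a fix from norovirus work would wrongly suggest that your counts need an additive. T4 gene 32 protein lowers norovirus Ct by several cycles in one-step RT-qPCR of at least one purified concentrate, where BSA hardly helps. Not every lab sees that, so your neighbours should try spiked extract with and without 25 ng/µL.

Your plaques come from phages infecting bacteria, and there is no reverse transcription or PCR to improve. Plate your dilutions as planned, count the plaques, account for volumes and recovery, and rank the beaches.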